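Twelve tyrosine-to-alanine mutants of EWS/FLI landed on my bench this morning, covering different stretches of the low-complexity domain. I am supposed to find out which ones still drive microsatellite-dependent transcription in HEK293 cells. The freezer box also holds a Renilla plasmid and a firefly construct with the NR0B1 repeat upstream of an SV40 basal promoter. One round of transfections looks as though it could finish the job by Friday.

Friday is too soon, because I need another reporter. A tyrosine mutant can almost fail on the excised repeat and still perform like wild type within the real promoter. Changing the repeat length is no dependable remedy.

I will clone the roughly 1.6 kb NR0B1 promoter, with the same repeat allele and its own start site, into promoterless firefly. All twelve mutants go on both reporters, with repeat-free counterparts to check that induction needs the microsatellite. Controls are wild type, empty vector and an EWS-domain deletion, with comparable expression confirmed by blot.

Per reporter, I will normalize firefly/Renilla to empty vector to obtain F and report (F_mutant − 1)/(F_wild-type − 1). A mutant exceeding the deletion's replicate spread on both is active, and on just one it is context-dependent. Only double failures are inactive in these assays.

Nobody knows how common such splits are, and a strong native signal may conceal partial function. Members of every class will therefore go into knockdown and rescue with RNA sequencing, with colony formation tested separately.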